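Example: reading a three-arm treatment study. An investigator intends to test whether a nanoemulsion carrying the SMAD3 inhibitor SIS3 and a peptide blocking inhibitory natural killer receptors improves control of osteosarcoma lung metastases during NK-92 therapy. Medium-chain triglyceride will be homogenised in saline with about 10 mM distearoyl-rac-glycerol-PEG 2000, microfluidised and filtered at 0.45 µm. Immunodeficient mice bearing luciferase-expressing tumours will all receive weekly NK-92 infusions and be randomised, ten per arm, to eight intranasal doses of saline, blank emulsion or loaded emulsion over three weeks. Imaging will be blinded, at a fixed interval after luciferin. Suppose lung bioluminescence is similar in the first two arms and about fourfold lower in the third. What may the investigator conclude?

Luciferase produces light in living tumour cells supplied with luciferin, so lung signal measured at a fixed interval is a reasonable index of viable tumour burden. The emulsion carries poorly soluble SIS3, intended to relieve TGF-beta suppression of NK cells, together with a peptide intended to release their inhibitory receptors. Because every mouse receives NK-92 cells, blank versus saline measures the effect of the carrier, and loaded versus blank measures the effect of adding the cargo.

One might wonder whether repeated doses of oil and surfactant could kill airway cells and so affect the result. To explain the lower signal, that injury would have to reduce tumour growth or light output in the loaded arm alone. Yet the blank arm receives the same oil and surfactant by the same route on the same schedule, and its signal matches saline. Medium-chain triglyceride and long-chain PEG lipids are also mild materials, with little of the membrane-dissolving action of a detergent. Any irritation that the carrier causes therefore does not account for the fourfold difference.

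Randomisation and blinded imaging make allocation and measurement bias unlikely explanations, and a fourfold change with ten mice per arm is a substantial effect. It should be reported with a confidence interval calculated from log-transformed flux.

The investigator may conclude that the emulsion loaded with SIS3 and the peptide improves control of lung metastases in mice receiving NK-92 therapy, lowering bioluminescent tumour burden by about 75% relative to either control. The benefit is attributable to the two-agent cargo taken together, with no detectable antitumour effect from the carrier alone.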